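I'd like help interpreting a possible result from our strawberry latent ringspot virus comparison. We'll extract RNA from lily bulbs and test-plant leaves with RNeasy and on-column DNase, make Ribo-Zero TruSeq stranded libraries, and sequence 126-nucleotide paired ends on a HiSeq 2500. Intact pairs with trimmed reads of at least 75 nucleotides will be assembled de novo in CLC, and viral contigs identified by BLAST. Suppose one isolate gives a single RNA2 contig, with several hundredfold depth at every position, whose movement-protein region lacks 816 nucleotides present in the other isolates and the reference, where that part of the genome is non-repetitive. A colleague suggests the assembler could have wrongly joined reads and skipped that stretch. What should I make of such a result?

I first ask what would let an assembler jump 816 nucleotides. It generally needs a repeat joining the two flanks, or a thinly covered region where a few chimeric reads can win. Here the sequence is non-repetitive, and reads of 75 to 126 nucleotides cover every position several hundredfold. A false join should produce clipped reads and a dip in coverage at the junction. If the missing stretch were abundant, its reads should also have assembled, either in place or as another RNA2 contig. Misassembly therefore looks very unlikely.

Does anything else differ between this isolate and its comparators? Bulbs and leaves differ in RNA quality and viral load, and those effects need not cancel, but they would alter depth without cleanly excising one internal block. Host history could matter more, because propagation in bulbs or passage in test plants might favour a deletion variant. That would affect where the deletion arose, but it would still be real in the sampled RNA.

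I also notice that 816 nucleotides is exactly 272 codons, so the polyprotein reading frame, including the downstream coat proteins, would be preserved. That fits a viable or maintained variant.

I would read this as a genuine in-frame deletion in the predominant RNA2 of that sample. Your existing reads can answer your colleague: mapped to the full-length reference, they should split at the same breakpoints and leave the interval nearly empty. Flanking RT-PCR should likewise give a product 816 base pairs shorter. Whether the shortened movement protein functions is a separate question.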